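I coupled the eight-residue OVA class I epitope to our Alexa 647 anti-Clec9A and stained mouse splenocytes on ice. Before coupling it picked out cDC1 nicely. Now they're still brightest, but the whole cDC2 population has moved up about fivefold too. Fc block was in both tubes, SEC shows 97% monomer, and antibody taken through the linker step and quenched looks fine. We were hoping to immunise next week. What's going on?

My best bet is that the peptide itself is binding the cells. Coupled SIINFEKL can bind both DC subsets even on ice, so cDC2 shift through the peptide while cDC1 stay brightest through antibody plus peptide. Your controls argue against Fc binding, aggregation and the linker.

1. Test by competition first. Titrate against the linker control and pick a subsaturating dose, starting around 30 nM. Add 15 µM free, unlabelled SIINFEKL 15 minutes before staining. The cDC2 shift should largely disappear while cDC1 stay positive. A similarly loaded isotype-peptide conjugate should stain both weakly and be blocked too.

2. In the same run, preblock one tube with a 50-fold excess of unlabelled anti-Clec9A. The cDC1 signal should fall only partly while the cDC2 shift remains, confirming that it is off-target. Try both blockers together too.

3. If free peptide competes, rebuild with an extended peptide that needs processing or, better but slower, a recombinant fusion to full-length OVA. The binding partner is uncertain, though H-2Kb is plausible. Background on C57BL/6 but not BALB/c splenocytes would favour it.

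4. If it doesn't compete, check for stickiness from overloading. Measure peptides per antibody, ideally by mass spectrometry. If loading is high, remake with less linker and peptide, aiming for one or two copies, or try a short PEG linker.

I'd hold off immunising with this batch if your conclusion depends on cDC1 targeting. Dilution or lower loading may tidy the staining, but won't establish specificity in vivo. Next week is feasible if you can get the longer peptide and Clec9A blockade abolishes the new conjugate's staining. Remove free peptide thoroughly, since it bypasses targeting, and include a matched isotype conjugate group, because staining doesn't reliably predict priming.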